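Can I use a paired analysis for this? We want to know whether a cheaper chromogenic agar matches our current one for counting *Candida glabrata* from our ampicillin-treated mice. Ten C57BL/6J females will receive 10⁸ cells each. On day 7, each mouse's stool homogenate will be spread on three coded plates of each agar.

Biased counting would be most people's concern, but coding the plates covers it.

Your mice do have their resident competitors suppressed, which inflates a newcomer's numbers and can flatter its fitness. That would matter if you were asking about persistence in an intact gut. Untreated mice can carry only about 10³ CFU/g of cecum for three weeks, and in some labs clear the yeast altogether, so that question would need a local plain-water pilot.

Here, though, both agars receive the same homogenate, from the kind of mouse you will use them for. Whatever ampicillin does to the gut is shared by both halves of every pair. Keep the treatment, average each set of three plates, and analyse the ten paired differences in log CFU/g.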